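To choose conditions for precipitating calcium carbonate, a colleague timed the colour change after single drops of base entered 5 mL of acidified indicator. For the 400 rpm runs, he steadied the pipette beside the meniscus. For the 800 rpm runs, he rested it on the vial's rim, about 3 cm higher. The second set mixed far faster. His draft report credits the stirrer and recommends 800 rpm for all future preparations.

The report cannot assign that improvement to speed, because the pipette moved too. In vessels this small, doubling rpm may divide mixing time by three to five, while a few centimetres of free fall may divide it by five to eight. The move to the rim could therefore explain the larger share. These are approximate figures from a narrow evidence base, and they cannot serve as a correction factor. In particular, a slowly turning bar may leave height with no benefit at all.

He should repeat the work with a clamped pipette at 0, 1.5 and 3 cm from the meniscus, using 200, 400 and 800 rpm at every position. Each condition needs at least four backlit videos at 240 frames per second. For the endpoint, he should follow the standard deviation of normalised green intensity in a fixed area until it is 95% of the way to its settled value.

Only gaps that stand clear of replicate variation should count. His final recommendation should specify both settings and follow checks on crystal size, uniformity and yield.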